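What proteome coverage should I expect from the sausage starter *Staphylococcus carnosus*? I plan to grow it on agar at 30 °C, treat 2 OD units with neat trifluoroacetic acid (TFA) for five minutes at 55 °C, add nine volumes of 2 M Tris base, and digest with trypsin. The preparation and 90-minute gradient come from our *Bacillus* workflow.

People will warn you that the acid inactivates trypsin, but your Tris neutralises it beforehand.

I would think harder about moving an extraction to an organism with a different outer covering. A reagent reports only on what it can reach, so a less permeable sample seems to contain less. Microscopists meet this in fish retinas, where cells under leftover eye jelly stain weakly and go uncounted, although counts elsewhere look normal.

Your equivalent of the jelly may be the staphylococcal wall. If so, coverage will be low, and you could mistake undetected enzymes for unexpressed ones. In *S. aureus*, this treatment yields around a third as many peptides as bead-beating, despite its success in *Bacillus*. The evidence is narrow and the wall explanation unproven, so I can't give you a figure for *S. carnosus*.

You'll have to validate lysis by peptide identifications in that species, because complete killing and a respectable protein assay can both accompany poor coverage. Divide one culture into six portions. Give three your TFA treatment, and beat three in buffered 8 M urea with 0.1 mm silica beads, for three 45-second cycles at 6.5 m/s. Inject equal peptide amounts under identical settings and search without match-between-runs. Compare fully cleaved peptides and proteins with at least two peptides, and switch to beads if TFA falls clearly behind.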